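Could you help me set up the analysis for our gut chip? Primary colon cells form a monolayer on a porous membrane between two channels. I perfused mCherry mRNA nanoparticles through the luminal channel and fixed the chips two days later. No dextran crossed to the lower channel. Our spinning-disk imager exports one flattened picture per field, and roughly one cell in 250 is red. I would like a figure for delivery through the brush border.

Go back to the stacks, because flattening merges the lining with any unpolarized cells resting on it. Those cells meet the dose first and cause no dextran leak. With nuclei, ZO-1 and cell outlines stained, view each red cell in XZ and YZ. Cells sharing the junctional belt are integrated, while those above it get their own tally. Divide integrated positives by all integrated cells. The lining may also expel cells after uptake, so examine undosed chips, earlier fixations and the luminal effluent before discounting the upper group.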